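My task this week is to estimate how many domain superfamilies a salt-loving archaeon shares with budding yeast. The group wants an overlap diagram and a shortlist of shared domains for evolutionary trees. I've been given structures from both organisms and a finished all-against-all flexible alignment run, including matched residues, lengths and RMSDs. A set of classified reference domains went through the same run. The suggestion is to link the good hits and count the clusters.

The count depends on which links I believe, and one false link can merge two superfamilies. I shouldn't draw links from RMSDs measured after bending. Unrelated domains contain similar fragments, and moving those separately makes them look related, even with bends restricted.

Before clustering, I'll keep each alignment's N matches, ignore its fragment transformations, and fetch the original Cα positions. I'll center both sets, find a single least-squares rotation R, and compute √(Σ‖aᵢ − Rbᵢ‖²/N) with no outliers removed. These values should mostly be higher than the bent ones.

Links will depend on s = RMSD − mN being low. The references will give me the slope and threshold that reject the most unrelated pairs at 90% sensitivity. I don't know how much rescoring will gain here, so I'll compare it with bent scoring on withheld superfamilies, treating hard decoys separately.

Only then will I cluster and count. I'll review possible hinged relatives that were dropped, and mark links supported only by a common fold as provisional before anyone builds trees.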